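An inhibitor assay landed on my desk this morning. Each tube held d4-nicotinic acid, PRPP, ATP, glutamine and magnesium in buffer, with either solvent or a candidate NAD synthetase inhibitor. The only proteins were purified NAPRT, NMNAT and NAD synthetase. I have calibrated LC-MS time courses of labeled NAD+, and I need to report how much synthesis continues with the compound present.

Could NAD+ form here without its label? That happens when BST1 exchanges the base of nicotinic acid riboside for unlabeled nicotinamide. These tubes contain just three purified pathway enzymes, with no BST1 and no nicotinamide supply, so every new NAD+ ring comes from the tracer. Counting label is sound.

I will fit labeled NAD+ against time over the linear range and calculate percent synthesis remaining = 100 × inhibitor slope ÷ solvent slope. I will report that value with its uncertainty across replicates.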